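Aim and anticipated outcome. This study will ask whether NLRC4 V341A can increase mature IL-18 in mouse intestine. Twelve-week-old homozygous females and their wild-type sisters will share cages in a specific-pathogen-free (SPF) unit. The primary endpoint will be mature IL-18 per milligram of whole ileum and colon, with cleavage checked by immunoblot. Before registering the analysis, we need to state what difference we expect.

Every planned animal is colonized, so even the controls will have microbiota-dependent intestinal IL-18. In this line, whole SPF tissue can show no clear mature excess, although serum IL-18 and colonic epithelial precursor are raised. Germ-free housing can nearly erase the wild-type signal and reveal a mutant excess.

We will therefore add serum and epithelial measurements and interpret a flat primary endpoint as applying only to our SPF unit. If maturation remains unresolved, we will compare both genotypes germ-free alongside SPF groups and report each contrast separately.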